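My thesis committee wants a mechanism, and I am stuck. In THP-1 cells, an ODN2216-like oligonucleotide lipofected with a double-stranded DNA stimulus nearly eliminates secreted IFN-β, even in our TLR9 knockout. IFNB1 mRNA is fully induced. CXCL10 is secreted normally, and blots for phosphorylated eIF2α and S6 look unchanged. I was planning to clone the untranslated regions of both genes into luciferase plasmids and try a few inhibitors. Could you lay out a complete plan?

Your results leave global translational shutdown wide open. CXCL10 can escape it, and it can occur without changes in eIF2α or S6 phosphorylation. Put most of your effort into steps 2 and 3.

1. Set up untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control carrying thymines instead of the terminal guanines. Measure viability. Use several batches, as some also reduce interferon mRNA and CXCL10.

2. Profile polysomes about eight hours after transfection. Add 100 µg/ml cycloheximide, load cytosolic lysate onto a 10–50% sucrose gradient, centrifuge, and trace absorbance at 254 nm. Shrunken polysome peaks indicate shutdown.

3. Divide each gradient into about four fractions. Add the same amount of foreign RNA to each, extract, and perform RT-qPCR. Compute 2^(Ct_spike − Ct_target), then divide by that transcript's sum over all fractions. Escape appears as IFNB1 shifting lighter and CXCL10 heavier relative to the control.

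4. If you cannot run gradients, give 1 µg/ml puromycin for ten minutes at about six hours, and compare a puromycin immunoblot with total protein staining. This answers only the global question.

5. Examine the alternatives. Assay lysates for retained interferon, with brefeldin A as the positive control. Complex the two nucleic acids separately to check delivery. Add cycloheximide at several times during stimulation. If both cytokines fall similarly, earlier CXCL10 production is unlikely to explain its persistence.

6. Measure mRNA and puromycin incorporation in every inhibitor experiment. Caspase inhibition can restore IFN-β secretion by greatly raising its mRNA while translation and viability stay impaired.

7. Postpone the cloning. Plasmid reporters with CXCL10 untranslated regions can miss the escape, so follow endogenous transcripts.

If translation is normal, investigate secretion, protein stability and assay interference. If it is blocked, tell your committee that the sensor, the escape mechanism and the causal order of shutdown and death remain unknown.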